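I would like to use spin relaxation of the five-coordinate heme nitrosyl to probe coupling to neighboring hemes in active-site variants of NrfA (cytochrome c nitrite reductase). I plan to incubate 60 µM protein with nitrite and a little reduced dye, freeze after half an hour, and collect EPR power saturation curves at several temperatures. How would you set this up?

Fill the sites first, because the weak, low-power points anchor every saturation curve. For at least one NrfA variant, your schedule forfeits half or more of the signal, whereas an NO donor and an additional hour give nearly full occupancy.

Incubate the protein anaerobically at pH 7 with 2 mM nitrite and 120 µM reduced indigo tetrasulfonate. At 30 minutes, add 1.8 mM DEANO, which is 30 equivalents of donor, and allow 60 more minutes before freezing. Estimate occupancy from the double integral of an unsaturated 100 K spectrum, using 100 and 200 µM Cu-EDTA as standards. Do not substitute excess hexaammineruthenium(II), since its oxidized form gives an overlapping signal.

Relaxation also depends on the oxidation states of the neighboring hemes, so record their low-temperature spectrum in the same tube that you use for the curves. Prepare all your variants with the donor and the added hour, and run the power series on those samples.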